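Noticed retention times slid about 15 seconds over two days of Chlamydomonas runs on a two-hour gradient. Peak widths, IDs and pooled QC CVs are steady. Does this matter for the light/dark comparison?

No, a 15 second shift over two days is normal and shouldn't affect your light/dark comparison. It is about 0.2% of the gradient, and steady peak widths, IDs and pooled QC CVs show that the measurements are holding up. Small changes in room temperature, solvent composition or column condition readily cause this much drift, and software such as MaxQuant, DIA-NN or Spectronaut corrects it routinely.

Carry on with the same method:

1. Process all the runs together with the default retention time alignment. There is no need for manual correction or reinjection.

2. Interleave or randomise any remaining light and dark samples, so that condition isn't tied to run order. If you already ran them in separate blocks, check that the pooled QCs show no intensity trend with injection order.

3. Keep injecting the pooled QC every six to ten samples, and finish on the same column and solvent batches if you can.

The one case needing attention is scheduled PRM or SRM with narrow windows, where you should confirm that whole peaks still fall inside them and recentre if necessary.

I'd start troubleshooting if the shift grew to a minute or two, jumped suddenly, or came with pressure changes or broader peaks. In that case, check for leaks first, then column temperature and mobile phases.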